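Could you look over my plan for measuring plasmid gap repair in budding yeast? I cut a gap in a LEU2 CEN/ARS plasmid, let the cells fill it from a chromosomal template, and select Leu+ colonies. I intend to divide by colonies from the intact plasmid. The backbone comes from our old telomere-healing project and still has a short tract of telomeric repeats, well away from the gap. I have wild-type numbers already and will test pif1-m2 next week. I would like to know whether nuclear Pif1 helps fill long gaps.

Measure competence with a LEU2 CEN/ARS plasmid that has no telomeric repeats, and repeat your wild-type measurements with it. An intact circle carrying a telomere seed can fail to transform pif1-m2 even though there is nothing to repair, leaving you with a zero or misleadingly small denominator.

That behavior is known for one fragmentation vector in S288C, and the seed is only the likely cause. First pilot your backbone with and without the tract in both strains, plating the entire mutant transformation for the repeat-bearing version. If their relative yields are similar across strains, your original design is usable. If the tract selectively hurts the mutant, remove it from the gapped substrate too, because your repaired product is that same circle.

Then give portions of each competent preparation 100 ng of gapped DNA or 100 ng of repeat-free circle. Correct the counts for the fraction plated, and divide gapped by circular, over at least three independent experiments. Keep your earlier numbers separate, since changing the control can shift every efficiency.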